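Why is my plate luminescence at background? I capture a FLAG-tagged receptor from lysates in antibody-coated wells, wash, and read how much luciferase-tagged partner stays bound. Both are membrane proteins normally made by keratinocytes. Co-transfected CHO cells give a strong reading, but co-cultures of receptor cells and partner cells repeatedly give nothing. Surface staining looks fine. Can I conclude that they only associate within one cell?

Not yet. Your receptor may need partner alongside it before it can hold a copy from next door, and splitting the constructs removes that partner every time.

Transfect the receptor cells with luciferase-free partner as well, then co-culture them with your partner-luciferase cells. Light now reports only the neighbour's copy. Normalize it to captured receptor, and require more than you get with empty-vector neighbours or lysates combined after separate growth. Omitting receptor should give background. A signal appearing only with the added partner supports an intercellular complex that needs it on both sides.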